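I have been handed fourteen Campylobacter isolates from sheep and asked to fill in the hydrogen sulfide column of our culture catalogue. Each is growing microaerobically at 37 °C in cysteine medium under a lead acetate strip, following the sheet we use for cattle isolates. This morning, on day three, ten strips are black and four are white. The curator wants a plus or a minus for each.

Normally I would score the white strips as minus today, but that confuses slow producers with non-producers. In *C. fetus* subsp. *venerealis*, about a fifth of biovar intermedius isolates are still negative at 72 hours and pass for biovar venerealis. Most of those blacken the strip by day five. I will therefore mark my four as pending, keep incubating, and reread them then. Any persistent negative belonging to that subspecies gets the L-cysteine transporter PCR. I cannot assume that other campylobacters lag similarly, so I will record both readings to find out.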